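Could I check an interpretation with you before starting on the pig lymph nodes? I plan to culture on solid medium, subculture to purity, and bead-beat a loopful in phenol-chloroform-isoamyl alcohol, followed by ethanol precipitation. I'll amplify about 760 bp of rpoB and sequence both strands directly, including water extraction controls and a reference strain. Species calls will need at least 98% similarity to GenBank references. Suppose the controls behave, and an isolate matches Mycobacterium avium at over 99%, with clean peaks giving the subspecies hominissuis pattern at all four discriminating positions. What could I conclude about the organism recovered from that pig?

Between the node and the tube, the organism spends some weeks dividing on solid medium, so it is fair to ask whether its rpoB could change along the way. At roughly one mutation per billion bases per generation or less, even a few hundred generations give around a one-in-a-million chance of altering any of your four positions. Ordinary medium does not favour those changes, and a rare mutant would be invisible in a direct read. Once in phenol, the cells are killed, and bead-beating leaves ample template of 760 bp.

Purification does impose a bottleneck. If the node held two mycobacteria, you might carry only one forward. That limits what you can say about everything in the pig, but it doesn't weaken the identification of the colony you picked.

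With clean reads on both strands, well-behaved controls, over 99% similarity and all four positions agreeing, you can report the isolate as Mycobacterium avium subspecies hominissuis by partial rpoB sequencing. That is a very plausible finding in pig lymph nodes. Tracing its source or linking it to other isolates would need finer typing.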